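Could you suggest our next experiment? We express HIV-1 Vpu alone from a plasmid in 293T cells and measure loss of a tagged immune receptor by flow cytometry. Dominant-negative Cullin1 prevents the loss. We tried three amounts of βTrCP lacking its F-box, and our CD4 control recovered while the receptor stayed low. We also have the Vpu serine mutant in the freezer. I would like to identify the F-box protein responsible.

Keep βTrCP in play. That construct can rescue CD4 yet miss a dependent target at any dose you try. Knock out both paralogs, sequence every allele, and stably restore each separately. Prioritize βTrCP2, which Vpu mainly uses against CD4 and tetherin. Within each line, divide staining without Vpu by staining with it. Dependence means that this ratio drops toward one and recovers with add-back. Run your serine mutant throughout, expecting it to match wild type in the knockout. A remaining gap could reflect its loss of AP-1/AP-2 binding.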